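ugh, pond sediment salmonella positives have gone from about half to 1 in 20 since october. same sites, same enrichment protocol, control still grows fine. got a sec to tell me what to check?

My best bet is a real seasonal drop, if your ponds have cooled or had less runoff or wildlife since October. A healthy control can hide poor recovery of sparse, stressed cells, though, so check these in order:

- Compare positives with water temperature and rainfall. A decline that tracks the weather suggests fewer cells, so try triplicate 25 g portions from the top 2 cm.
- Look for a sudden drop matching a new media lot, iodine solution, collector or holding time. Compare with another lot or the earlier handling.
- Put an independent thermometer in the enrichment incubator. RV should sit at about 41.5°C, and running hot can lose field strains before the control.

The quickest test is to spike sediment from a few negative sites with 10 to 50 CFU of an earlier pond isolate, alongside unspiked sediment and spiked broth alone. Recovery from both spikes shows the method works for healthy cells. Failure only in sediment suggests competition or inhibition, so try a 1:20 pre-enrichment dilution. Failure in both points to media or incubation.

On that run, also streak the unspiked pre-enrichments directly onto XLT-4 and test them by invA PCR. With surface water, RV and tetrathionate can both miss Salmonella that is alive in the pre-enrichment, mimicking a seasonal drop, and the same may hold for sediment. If direct plates give extra confirmed positives, count them and keep that route alongside the broths, recorded separately. If plates and PCR are negative and the spikes work, keep the protocol and see whether positives return with warm weather.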